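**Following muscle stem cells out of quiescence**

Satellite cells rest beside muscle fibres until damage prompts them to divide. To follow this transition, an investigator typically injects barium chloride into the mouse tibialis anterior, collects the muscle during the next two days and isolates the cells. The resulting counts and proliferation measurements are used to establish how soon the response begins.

The volume injected governs both how many cells survive and when they divide. For this window, use 10 µL of 1.2% solution, and expect to lose about half by 18 hours. Although 50 µL damages fibres more completely, it destroys far more satellite cells and makes activation appear slower. Proliferation catches up by about day four, so good regeneration cannot justify a dose for early work.

Because 10 µL is not an established optimum, check survival locally by dividing the count per injured muscle by the count per uninjured muscle.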